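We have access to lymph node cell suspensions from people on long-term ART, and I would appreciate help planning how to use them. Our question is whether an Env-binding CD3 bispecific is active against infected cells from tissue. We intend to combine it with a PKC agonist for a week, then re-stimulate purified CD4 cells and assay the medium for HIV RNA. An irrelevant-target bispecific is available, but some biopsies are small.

The usual design compares active and control bispecifics, both with agonist, but it cannot explain a null result. The agonist alone can lower the second response in some donors and may hide your molecule's contribution. Comparing against untreated cells instead would credit that drop to killing. You need to measure it in every donor.

1. Divide each suspension into replicate cultures of vehicle (V), agonist only (A), agonist with irrelevant bispecific (C), and agonist with active bispecific (T). Match total bispecific concentrations and include antiretrovirals throughout.
2. Purify CD4 cells on day seven. Re-stimulate equal viable numbers from every arm, vehicle included, for three days, and measure RNA.
3. Work out A/V. Flag donors whose decrease exceeds replicate variation, under a rule settled before anyone examines T.
4. Look for C/A close to one. Anything else suggests that CD3 engagement has effects unrelated to Env.
5. Make sure C is far enough above the quantification limit to show another decrease. Take 100 × (1 − T/C) from replicate medians as the percentage reduction, and apply a rank test.
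6. Present all donors, both combined and separated by flag. Describe flagged nulls as inconclusive about killing, and never exclude them.

Collect extra donors if possible. If half cannot show an effect, the pooled mean log reduction will shrink by roughly half.

For small biopsies, give up A before V and use C/V to approximate the agonist's effect. This assumes the control does little, which you can check in larger samples. Because C then enters both ratios, noise can exaggerate differences between groups.

The supporting evidence is thin and comes from blood, so let your own A/V ratios show whether lymph nodes behave similarly. Finally, describe any benefit as reduced inducible RNA. It does not prove cell death, and proviruses that first activate during re-stimulation can obscure real killing.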